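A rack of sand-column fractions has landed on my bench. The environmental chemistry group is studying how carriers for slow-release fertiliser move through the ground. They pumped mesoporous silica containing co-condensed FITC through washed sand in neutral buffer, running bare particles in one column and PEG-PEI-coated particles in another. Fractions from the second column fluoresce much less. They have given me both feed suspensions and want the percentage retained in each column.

Each reading arises from the amount of silica in a fraction multiplied by its brightness, plus background. Retention lowers the amount, but PEG-PEI can lower the brightness by roughly 5 to 20 times, despite the brightening its positive charge suggests. I cannot yet credit the sand with the difference.

That range is only loosely established. I will compare coated particles with identically washed bare ones, at equal silica concentration and gain, to obtain R = (coated − blank)/(bare − blank).

For the actual quantities, each feed must supply its own standards, diluted in particle-free column effluent. Fractions, standards and blanks all go to 1 M NaOH and rock overnight, so that the silica dissolves and the dye shares one environment. Reading near 490 nm excitation and 520 nm emission, I get concentration from (signal − blank)/slope for the corresponding feed. Summing concentration times volume gives the eluted mass, and percent retained is 100 × (1 − eluted/applied).

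I will recheck R after digestion, when a lingering gap would suggest dye loss. Trace signals in the effluent could also be free label.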